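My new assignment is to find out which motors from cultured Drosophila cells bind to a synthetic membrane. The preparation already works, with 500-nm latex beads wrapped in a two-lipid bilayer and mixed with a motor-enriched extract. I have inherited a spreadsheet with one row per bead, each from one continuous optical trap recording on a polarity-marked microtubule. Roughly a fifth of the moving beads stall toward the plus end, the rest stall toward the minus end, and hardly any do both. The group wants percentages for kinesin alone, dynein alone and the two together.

Each row comes from a bead resting with one small patch, about a tenth of its surface, within reach of the track. Attached motors and the nearby glass probably keep it facing that way. Motors can diffuse in the bilayer, but they may leave the patch in around ten milliseconds and need hundreds to bind. That mechanism is not settled, but I cannot assume a row describes a whole bead. I need fresh orientations, and my number of trials will be the number of active placements.

1. I will hold a bead on a marked microtubule, give it about 45 seconds to become active, and note the direction of several stalls.
2. I will raise it away from both microtubule and glass.
3. I will cut the trap briefly so it tumbles, never losing sight of it.
4. I will catch it and record again on the same microtubule.
5. I will keep cycling, and enter "both" once it has stalled clearly each way.

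When can I stop? The spreadsheet suggests a plus-end probability of p = 0.2. If every bead has both motors, 2p(1−p), or about a third, should flip on the first retest, against none for single-motor beads. My chance of missing a motor is pⁿ + (1−p)ⁿ, which needs fourteen active placements to drop below 5%. This assumes similar beads and independent placements, so I must measure the reversal rate in fly extract myself. I will keep the diameter fixed, because larger beads can reverse more readily unaided.

As a cross-check, I will inhibit dynein with ciliobrevin. Hidden kinesin should turn motion plus-ward without reducing the motile fraction. I will avoid kinesin tail peptide, which may lock beads to the track, and tug any arrested bead with the trap, since a stuck bead cannot show that a motor is missing.

The old column gets relabeled "direction during one placement."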